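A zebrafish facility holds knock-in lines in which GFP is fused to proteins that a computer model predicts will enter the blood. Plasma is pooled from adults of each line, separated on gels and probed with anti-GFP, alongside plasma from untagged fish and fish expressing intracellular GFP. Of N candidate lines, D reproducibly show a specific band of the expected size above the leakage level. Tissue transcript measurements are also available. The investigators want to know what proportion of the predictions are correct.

A band requires two events. The protein must circulate, which has probability p, and its fusion must then be secreted, retain GFP and rise above background, which has probability s. With false bands excluded, the expected count is

E[D] = N × p × s.

Thus D/N estimates p × s. Reading it as p assumes s = 1, yet s may be one half or less. Evidence on its size is thin, so it must be measured in these fish.

For established plasma proteins, p = 1, and their detection rate isolates s. Process n of them identically, at least five, with comparable knock-in tags and a matching spread of abundance, size and processing. If k appear, s ≈ k/n and the false-negative rate is about 1 − k/n. Discarding blank controls would force s back to one.

For k above zero, it follows that

p ≈ (D/N)/(k/n).

This ratio is rough with few controls. A value near one is compatible with good predictions but validates no undetected protein. Transcript abundance cannot supply s, because it measures neither fusion folding nor tag retention.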